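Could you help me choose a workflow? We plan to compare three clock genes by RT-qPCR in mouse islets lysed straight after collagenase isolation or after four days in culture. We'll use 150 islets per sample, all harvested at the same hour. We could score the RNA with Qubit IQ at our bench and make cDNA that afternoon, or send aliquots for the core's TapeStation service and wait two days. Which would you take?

The choice turns on whether a convenient stand-in for quality can recognize a ruined sample. One that responds to something surviving the damage will approve good and bad material alike, and any loss confined to one group then passes for a real difference.

IQ infers integrity from dye binding, whereas electrophoresis sorts molecules by length. Your fresh islets are the likelier to carry RNase-rich acinar tissue, so undetected breakage could make your genes seem induced by culture.

In neonatal pig islets, RNA from days 0 and 1 is presumed degraded, with an RNA integrity number (RIN) around 2 to 3, yet IQ can pass it even when it barely amplifies. Possibly ribosomal fragments stay folded enough to bind the dye. For mouse islets this is only a suspicion, but it leaves IQ unable to clear your samples until validated.

Wait for the TapeStation, and aim for comparable RINs of at least 7 in both groups, recollecting failures. To use IQ alone later, first measure IQ, RIN and reference-gene Ct at equal input on the same mouse preparations, from intact to severely degraded. A trustworthy score should fall as RIN falls and Ct rises.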